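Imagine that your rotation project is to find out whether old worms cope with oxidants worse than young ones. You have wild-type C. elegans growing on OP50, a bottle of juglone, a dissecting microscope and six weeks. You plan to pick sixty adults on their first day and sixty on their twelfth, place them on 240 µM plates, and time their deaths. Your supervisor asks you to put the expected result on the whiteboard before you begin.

Most of you would draw the youngest worms living longest. Yet they can be the first to die. Juglone resistance can start low, reach a summit around day 3, and by day 12 still be above where it began. Join the endpoints and you miss the hill.

Why might that happen? Young adults feed faster, so perhaps they take in more, although juglone uptake remains untested. Defenses may also mature. In liquid, resistance can grow until about day 6 at 42°C and day 10 in severe peroxide, and the peroxide rise survives impaired feeding.

So begin with one sketch per stress. For juglone, pencil in day 3 above day 12 above day 1. For 37°C plates, anoxia and osmotic stress, put early adults above old. Leave the time axes unnumbered. The reversal has a thin evidence base and labs get differing early trends, so you must pilot it yourselves.

Next comes the step that matters most. Test days 1, 3, 5, 8 and 12, and measure decline from the summit you find. Only a pilot peaking near day 3 entitles you to use just day 3 and old worms. Note the hours since the last molt, because even day 2 can be tougher.

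Start your cohorts on different dates so that they share one fresh batch of plates. Score every hour, with twenty worms per age in each of at least three biological replicates. Beside them, set up heat and 2–4 mM paraquat, reading the paraquat daily.

Eggs hatching inside mothers would bias your counts, so give 25 µM FUdR from adulthood. Then repeat the early juglone and heat tests without it, because the drug can hide an early loss of heat tolerance.

Finally, line up your three rankings. If juglone alone flips, the finding belongs to that assay. Examine pumping and dye permeability, and reproduce the flip before you offer a mechanism.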